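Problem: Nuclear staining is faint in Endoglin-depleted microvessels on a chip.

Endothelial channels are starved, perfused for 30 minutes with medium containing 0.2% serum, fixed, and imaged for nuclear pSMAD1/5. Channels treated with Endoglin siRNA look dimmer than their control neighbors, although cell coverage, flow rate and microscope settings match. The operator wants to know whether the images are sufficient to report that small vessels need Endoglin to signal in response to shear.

Flow-induced pSMAD1/5 depends on BMP9 and BMP10 delivered by the serum in the perfusate. At 0.2% serum, BMP9 is only about 1–30 pg/mL, short of the roughly 50 pg/mL needed for half-maximal ALK1 activity. Dim nuclei may therefore reflect poor capture of a ligand that blood would supply abundantly.

To resolve this, prepare fresh chips without starvation and fill every reservoir, including those of no-flow controls, with complete medium containing 20% serum. Perfuse at low and high shear. Fix one set at 30 minutes and another at 24 hours, then compare nuclear intensity between siRNAs within each treatment. Report a requirement only if depleted channels stay dimmer in this medium.

Do not discard late images because the depleted channels are brighter. Endoglin loss can raise the adapted signal while leaving the acute one unchanged. Perfusate preincubated with 50 ng/mL ALK1-Fc for 30 minutes should remove that excess if BMP9/10 drives it. This guidance has a narrow basis in HUVEC cultures, so check the explanation on your chip by supplementing the original perfusate with BMP9.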